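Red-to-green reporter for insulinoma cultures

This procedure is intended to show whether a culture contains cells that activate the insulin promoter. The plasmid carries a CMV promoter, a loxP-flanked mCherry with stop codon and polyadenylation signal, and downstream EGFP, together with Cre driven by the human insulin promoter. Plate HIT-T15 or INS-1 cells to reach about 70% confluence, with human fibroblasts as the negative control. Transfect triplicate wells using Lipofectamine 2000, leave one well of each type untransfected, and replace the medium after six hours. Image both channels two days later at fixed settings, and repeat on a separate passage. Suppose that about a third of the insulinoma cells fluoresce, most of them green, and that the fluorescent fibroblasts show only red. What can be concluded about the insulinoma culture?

A transfected cell should make mCherry from the CMV promoter. If it also activates the insulin promoter, Cre removes the mCherry cassette and allows EGFP expression. Green therefore records that enough Cre was made at some time after transfection, while red alone shows plasmid delivery without detectable switching.

The main alternative is green fluorescence arising without insulin promoter activity, through read-through past mCherry or loss of the cassette. Loss could even occur during plasmid preparation, since leaky Cre expression in bacteria can recombine a plasmid carrying both Cre and loxP sites. To explain the result, however, these processes would have to turn most fluorescent insulinoma cells green while leaving the fibroblasts entirely red. Previously recombined plasmid would give green in both cell types, and read-through past both a stop codon and a polyadenylation signal should be weak and similarly shared. The red-only fibroblasts argue strongly against either explanation.

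A second concern is that Cre is sensitive enough for slight promoter leak to cause switching, particularly if insulinoma cells take up more plasmid than fibroblasts. The red fibroblasts nevertheless show that they received and expressed the construct. A difference in dose might account for a few green cells, but is an unlikely explanation for a green majority against none, especially in beta-cell lines with the transcription factors that drive this promoter.

The culture can be concluded to contain cells that activate the introduced human insulin promoter, and these make up most of the detectably transfected cells. Cells showing both colours count as switched, because mCherry persists and some plasmid copies may remain unrecombined. Red-only cells may have weak activity or may not yet have switched. The dark two thirds were probably not effectively transfected and cannot be scored, so one third is not the proportion of insulin-positive cells. Insulin content and secretion would require separate measurements.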